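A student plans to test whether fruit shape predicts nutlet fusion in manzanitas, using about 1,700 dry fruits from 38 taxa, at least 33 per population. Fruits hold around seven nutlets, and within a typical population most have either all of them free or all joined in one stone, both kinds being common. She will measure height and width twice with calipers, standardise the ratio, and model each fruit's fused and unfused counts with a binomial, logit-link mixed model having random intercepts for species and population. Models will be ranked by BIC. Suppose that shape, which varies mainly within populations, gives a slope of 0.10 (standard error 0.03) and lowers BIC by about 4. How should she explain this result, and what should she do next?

A binomial model treats the nutlets in a fruit as independent trials, given the predictors. Here they mostly fuse together or not at all, so seven nutlets supply little more than one observation. Species and population intercepts cannot absorb this overdispersion, because it occurs among fruits within populations, which is also where shape varies.

The variance is therefore understated by perhaps five- to sevenfold, making the standard error roughly 0.07–0.08. A slope of 0.10 is then only about 1.3–1.5 standard errors from zero. The likelihood ratio statistic shrinks from about 11 to about 2, against a BIC penalty of 7.4, so the ranking would probably reverse.

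She should explain that the apparent support comes from overstated precision, and that a weak effect is neither established nor excluded. Next she should model each fruit as fused or unfused, using an ordinal response if intermediates matter, or fit a beta-binomial, keeping both random intercepts. She should check that simulated data reproduce the all-or-none pattern, then report the new interval and BIC comparison.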